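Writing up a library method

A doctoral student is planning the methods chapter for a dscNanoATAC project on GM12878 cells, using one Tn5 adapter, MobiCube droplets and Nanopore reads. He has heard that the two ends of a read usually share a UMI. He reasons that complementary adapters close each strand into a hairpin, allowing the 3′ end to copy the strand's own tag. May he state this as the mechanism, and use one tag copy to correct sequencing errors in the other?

The matching can be stated outright. In this system, some four fifths of reads with two barcodes bear a single UMI sequence at both ends, and they make up close to half of all retained reads.

The mechanism cannot be stated as fact. Hairpin copying is the likely explanation, but it remains unproven, because identical tags do not reveal how they arose. He should report his own matching fraction and say that it probably reflects self-copying through a transient hairpin.

Nor has correcting one copy from the other been shown to help, either for barcodes or for UMIs. It would need validation before any result depended on it.

His analysis needs neither claim. He can justify retention by examining about 100,000 reads before clipping filters and showing diverse UMIs, inserts that align once, and matching well above a within-cell shuffle. He should then assign barcodes from the whitelist without cross-correction, remove barcode conflicts, keep matching-UMI reads that align once along with the other valid reads, and deduplicate by cell barcode and mapping coordinates.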